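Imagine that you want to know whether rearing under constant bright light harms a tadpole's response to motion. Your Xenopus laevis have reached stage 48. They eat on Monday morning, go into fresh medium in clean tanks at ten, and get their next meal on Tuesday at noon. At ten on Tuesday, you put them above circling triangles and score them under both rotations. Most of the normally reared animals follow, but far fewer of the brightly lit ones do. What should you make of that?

You can read it in the ordinary way, as evidence that the lighting impaired pattern following. Let us see why that is safe.

The number you measure is a product: the share of animals with a scorable direction, times the share of those going the right way. When tadpoles have just eaten, or have been sitting in water with food suspended in it, many stop swimming. The first term falls, and animals with perfectly good eyes can earn the score of blind ones. The working remedy, based on bench experience, is about a day without food.

Now look at the clock in our example. Both groups went into clean water at ten on Monday and had nothing to eat before the test at ten on Tuesday. They have already had their 24 hours, and the controls responded well. Fullness is no explanation here, and you have no reason to repeat the experiment with a longer fast. Average the two rotations for each dish, compare the rearing groups, and report the difference.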